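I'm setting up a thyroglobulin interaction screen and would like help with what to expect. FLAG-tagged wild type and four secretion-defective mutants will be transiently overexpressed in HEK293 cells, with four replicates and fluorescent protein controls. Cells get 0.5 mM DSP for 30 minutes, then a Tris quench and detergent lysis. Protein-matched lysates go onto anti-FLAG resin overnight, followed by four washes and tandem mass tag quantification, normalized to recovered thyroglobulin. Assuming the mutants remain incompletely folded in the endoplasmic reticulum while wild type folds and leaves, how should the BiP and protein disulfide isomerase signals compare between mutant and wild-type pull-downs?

The straightforward expectation is more BiP and protein disulfide isomerase per unit of thyroglobulin in the mutant pull-downs. Incompletely folded chains keep exposing hydrophobic segments that bind BiP, along with unpaired or mispaired cysteines that engage the isomerases. DSP enters cells and preserves these contacts through lysis and washing.

What could undo this is that secreted wild type is lost to the medium, so the wild type you recover is enriched for molecules still folding. Thyroglobulin folds slowly, and overexpression may add to that pool. To erase the difference, however, those molecules would have to be as heavily chaperone-bound as the retained mutants. Wild type is progressively releasing its chaperones, and the lysate includes folded molecules awaiting export or in transit, whereas the mutants keep rebinding. That should narrow the contrast without removing it. Normalizing to recovered thyroglobulin also accounts for mutants simply accumulating more bait.

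The expectation holds. Both signals should be higher with the mutants, by amounts that vary between them, with wild type still above the fluorescent protein controls.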